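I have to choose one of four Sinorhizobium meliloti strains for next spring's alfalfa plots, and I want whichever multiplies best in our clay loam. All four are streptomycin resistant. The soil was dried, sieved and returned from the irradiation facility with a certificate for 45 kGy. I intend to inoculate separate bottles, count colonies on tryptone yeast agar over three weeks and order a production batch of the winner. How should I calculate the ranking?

A ranking from total colonies could reward a strain that hardly grew. The certificate documents a dose, but organisms such as Deinococcus can survive heavy irradiation in dry soil. Once wetted, they can feed on dead biomass and rise from undetectable to dominant within your three weeks. They may also suppress your strains unequally. How often this happens is poorly known, so test your own batch.

1. Rewet samples of the soil, incubate them and plate at intervals. Hold the plates for at least a week. A blank plate taken just after wetting is insufficient.
2. If colonies appear, autoclave the soil in its final bottles within a few days of inoculation, then retest. Start with 20 minutes at 123°C for about 50 g of moist soil per 500 mL bottle. Heat changes soil chemistry, so give every bottle the same treatment.
3. Include replicate bottles that receive no bacteria but have identical moisture, temperature and handling. Plate them on every sampling date, including the last, and record the detection limit.
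4. Add washed cells, measure each strain's recovery on day zero and keep sampling until the counts level off.
5. Spread samples on agar with and without streptomycin, checking that uninoculated soil yields nothing on the antibiotic. Alternatively, test representatives of every colony type by strain-specific PCR. Color alone cannot establish identity.
6. For each bottle, calculate net doublings as log2(fN/N0), where N is the total count, f is the fraction confirmed as your strain and N0 is its starting count. Express both counts per gram of dry soil, then rank the strains by their means, allowing for variation among bottles.

Steps 3 and 5 matter most for your order. With blank controls and confirmed colonies, your ordinary counts are adequate and no further sterilization is needed. With neither check, each total is only an upper bound and cannot identify a winner.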